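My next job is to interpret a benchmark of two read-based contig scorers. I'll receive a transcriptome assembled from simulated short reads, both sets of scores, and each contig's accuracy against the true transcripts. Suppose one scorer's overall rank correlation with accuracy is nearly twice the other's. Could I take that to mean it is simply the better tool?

I couldn't yet. Accurate contigs can end up with bottom scores, and including the bottom group can roughly halve one scorer's correlation while sparing its rival's. That is about the gap I'd be looking at. The ranking is known to flip for TransRate and RSEM-eval on default SOAPdenovo-Trans assemblies, though I can't assume the same for whatever setup I receive.

So I need plots of score against accuracy, to see where each floor lies and what sits on it. If hardly anything does, or those contigs are all truly poor, the overall figure stands.

Otherwise the deciding step is to remove every contig on either floor and redo both Spearman correlations on the shared remainder. I'll record my thresholds and counts, and bootstrap the gap with rows kept paired. That result can only accompany the original, since I will have filtered on the scores I'm judging. I needn't settle why good contigs score badly to do any of this.

If the same tool leads by about as much, I'll call the overall result robust. If not, I'll report both and conclude that the comparison turns on the bottom-scored contigs.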